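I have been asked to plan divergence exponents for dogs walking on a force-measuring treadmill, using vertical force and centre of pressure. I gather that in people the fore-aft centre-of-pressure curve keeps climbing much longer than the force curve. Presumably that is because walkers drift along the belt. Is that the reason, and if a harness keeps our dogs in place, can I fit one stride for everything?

I must first plot each canine curve to its plateau. In healthy people, the steep phase lasts about 0.5–0.75 stride for vertical force, 1.5–2 for sideways centre of pressure and longer fore-aft, so one window covers different phases. Dogs may differ.

Drift is only a conjecture, and unequal embedding delays might be responsible instead, so I cannot count on the harness. Fitting 10–90% of each maximum is an option, if not necessarily a more dependable one. Unless one stride gives stable slopes inside every rise, I will choose a window for each signal.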